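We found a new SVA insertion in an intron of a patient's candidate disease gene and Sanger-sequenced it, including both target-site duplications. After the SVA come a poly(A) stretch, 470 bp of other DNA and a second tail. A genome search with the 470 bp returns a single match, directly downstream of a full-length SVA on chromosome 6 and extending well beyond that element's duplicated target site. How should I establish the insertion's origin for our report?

Origins are usually assigned from a unique match of 30 bp or more, which can overlook real transductions. That happens when the segment is tiny, perhaps only the parent's target-site duplication, or when other transduced copies create competing hits. Your segment is 470 bp long and matches once, so the usual assignment holds.

Confirm that the match and the neighboring SVA have the same orientation. Then report a 3′ transduction from chromosome 6, give its coordinates, and name that element as the source. No further search for parents is needed.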